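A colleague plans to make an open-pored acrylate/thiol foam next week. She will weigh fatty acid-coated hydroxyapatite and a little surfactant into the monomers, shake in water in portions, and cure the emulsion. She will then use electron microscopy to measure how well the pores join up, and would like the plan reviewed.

Stability and pore connection in these emulsions depend on when the surfactant enters. Added in a little monomer just before the final water portion, it gives a stable emulsion and, at moderate particle loads, joined pores. Preliminary evidence says her premix gives no stable emulsion, while addition after the water leaves pores shut. Since labs disagree, she should try all three timings on a small scale with matched dose, dilution and shaking, then image the fractured foams. She should keep the simplest one that resists separation and shows windows.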